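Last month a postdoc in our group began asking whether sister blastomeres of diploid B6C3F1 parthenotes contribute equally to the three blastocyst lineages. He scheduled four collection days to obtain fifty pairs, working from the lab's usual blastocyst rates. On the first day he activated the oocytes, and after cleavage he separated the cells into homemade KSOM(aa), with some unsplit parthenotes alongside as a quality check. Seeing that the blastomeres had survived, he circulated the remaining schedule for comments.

The schedule rests on a yield he has not measured. Split parthenotes can largely fail in KSOM(aa) that supports intact parthenotes and split fertilized embryos. Neither early survival nor healthy controls validate the medium for them. He should proceed as follows.

1. Start with SAGE 1-Step, a commercial single-step human IVF medium. G-TL, Global, CSC and GM501 are also suitable, and none is clearly best.
2. Before fixing numbers, pilot at least two media with about 25 split parthenotes each, from shared activation batches. Include intact parthenotes and, ideally, split fertilized embryos. If split parthenotes alone fail, try another medium before blaming his hands.
3. Split within five hours of first cleavage. Grow each blastomere in 75 µL in a round-bottomed 96-well plate for 72 hours at 37°C under 6% CO₂ in air, without oil or medium changes.
4. Report pairs giving two, one or no blastocysts in each medium. The fraction giving two is q.
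5. Collect 50/(a × s × q × r) oocytes, where a is the fraction becoming diploid 2-cell embryos, s is pair survival after splitting and r is pair recovery through imaging. Use a lower confidence bound for q.
6. Count epiblast with NANOG, primitive endoderm with SOX17 and trophectoderm with CDX2. For each lineage, divide the higher sister's count by the lower. Expect roughly two for epiblast and near one for trophectoderm. Imbalance persists in good media, so it does not by itself signal poor culture.
7. Compare the ratios with random binomial partitioning of each pair's total, because small counts inflate them. Report zeros separately.

The failure has no known cause, and the evidence comes from one laboratory using this strain, homemade medium and atmospheric oxygen. Commercial KSOM(aa), low oxygen, microdrops and other strains remain untested, so his own pilot should decide.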